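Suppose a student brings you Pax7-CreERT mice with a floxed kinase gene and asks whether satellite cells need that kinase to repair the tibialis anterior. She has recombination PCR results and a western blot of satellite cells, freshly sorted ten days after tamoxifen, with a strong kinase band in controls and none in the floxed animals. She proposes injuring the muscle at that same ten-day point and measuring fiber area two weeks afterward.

Her design is sound, and I want you to see why. Cre removes DNA and leaves existing protein alone. That matters when a stable protein sits in a cell that rarely divides. Preliminary evidence suggests that CaMKII, for instance, can remain in resting satellite cells three months after tamoxifen. For such a target, you would injure once to dilute it, let the muscle regenerate fully, verify its loss, and take your measurement after a second injury.

Now look at her blot. The cells were freshly sorted, so they had no chance to dilute anything by dividing in culture. They were collected at the very time she plans to injure, and the kinase was already undetectable. Her satellite cells will begin repair without it.

Tell her to go ahead. She should give floxed mice and Cre-only controls identical tamoxifen, injure once on day ten, and harvest fourteen days later. She should measure whole sections and compare values per mouse. An extra round of repair would cost two months and make her answer harder to interpret.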